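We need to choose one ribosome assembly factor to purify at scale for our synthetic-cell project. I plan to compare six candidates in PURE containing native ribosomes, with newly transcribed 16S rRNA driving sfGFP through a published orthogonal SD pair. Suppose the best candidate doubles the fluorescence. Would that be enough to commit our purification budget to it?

First establish whose translation would be doubling, since a factor that helps native ribosomes could win your screen. Their leak on orthogonal reporters in PURE is lab-dependent, spanning undetectable to about 10% of normal expression.

Using native subunits alone at screening concentration, compare your reporter, a normal-SD reporter and a no-30S blank in triplicate. Should yours exceed background, consider complementing both the standard strong SD and the anti-SD, and test again. Screen the six with a pair that is dark with native subunits and responds to matched ones, then fund the winner of that screen.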